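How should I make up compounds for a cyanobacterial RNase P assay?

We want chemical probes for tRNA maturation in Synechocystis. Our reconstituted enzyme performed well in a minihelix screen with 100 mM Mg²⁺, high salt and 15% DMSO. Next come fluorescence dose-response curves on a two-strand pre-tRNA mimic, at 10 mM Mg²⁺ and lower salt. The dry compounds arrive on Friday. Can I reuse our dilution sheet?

Probably not, because 15% DMSO could nearly stop the new reaction. The same RNase P can cope with 30% in a salty, magnesium-rich minihelix assay and struggle above roughly 2% under conditions like your follow-up.

Your species may differ, so run a DMSO series from zero to 15% before Friday, including 0.5, 1 and 2%, with the mimic in its own buffer. Stay where initial rates match the zero wells. If that cannot deliver your top dose, dissolve the compounds in PEG 200. Around 10% final can work, provided they stay dissolved and PEG passes the same test.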